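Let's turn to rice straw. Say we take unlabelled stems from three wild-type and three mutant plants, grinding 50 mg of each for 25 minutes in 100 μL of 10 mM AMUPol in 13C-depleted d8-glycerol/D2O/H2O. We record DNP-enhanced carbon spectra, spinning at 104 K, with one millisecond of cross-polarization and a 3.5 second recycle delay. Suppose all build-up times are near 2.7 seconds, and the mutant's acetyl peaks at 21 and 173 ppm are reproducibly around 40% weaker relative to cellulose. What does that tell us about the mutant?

I first want to know whether these intensity ratios track composition. With a 2.7 second build-up, a 3.5 second delay recovers about 73% of the polarization. That is incomplete, but it applies equally to both genotypes and cancels. To lose 40% through saturation alone, the mutant's acetyl signals would need a build-up time of about 6 seconds, which they don't have.

Could cross-polarization mislead me? One millisecond underweights carbonyls, and methyl rotation still affects transfer at 104 K, so I can't read off absolute amounts. However, the same chemical group should carry much the same bias in both samples. The methyl and carbonyl carbons also acquire polarization differently, so their matching decline points to fewer acetyl groups.

Could preparation remove acetate? At roughly 2% acetyl, 50 mg of straw holds around 20 μmol, against only 1 μmol of AMUPol, which is no deacetylating reagent. Ester hydrolysis in near-neutral glycerol and water is negligible over 25 minutes. The glycerol is also depleted in 13C, so it should add little beneath the cellulose reference.

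I conclude that the mutant has roughly 40% less wall acetyl relative to cellulose. Since xylan carries most of the acetate in rice straw, reduced xylan acetylation is the likeliest explanation. Before expressing that as 40% fewer acetyls per xylose, I would check the xylan-to-cellulose ratio from backbone signals or sugar analysis, because these two peaks alone don't distinguish less substitution from proportionally less xylan.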